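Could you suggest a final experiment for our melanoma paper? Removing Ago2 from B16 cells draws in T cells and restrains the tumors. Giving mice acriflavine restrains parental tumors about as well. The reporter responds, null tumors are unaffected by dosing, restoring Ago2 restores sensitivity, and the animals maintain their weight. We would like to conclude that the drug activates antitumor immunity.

Test that conclusion directly, because a circulating drug also reaches immune cells and can pass all your controls while depleting them. Acriflavine can halve tumor leukocytes where Ago2 loss triples them, and it can work without the lymphocytes that the knockout needs.

Measure CD45+ cells per milligram after five days of dosing. Then compare drug against vehicle, and knockout against parental cells, in normal and Rag2-deficient hosts. Keep your claim only if both raise infiltration and both lose their benefit without adaptive immunity. Findings are sparse and inconsistent, so let your melanoma data decide.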